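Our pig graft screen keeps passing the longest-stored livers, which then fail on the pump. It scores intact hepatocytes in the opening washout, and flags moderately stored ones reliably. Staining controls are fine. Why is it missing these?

Most likely, you are sampling too early. Moderately injured livers shed whole hepatocytes straight away, whereas severely injured ones can yield few until well into perfusion. Their cells may need sustained flow to detach, or those already loose may have broken up in storage. The opening score therefore rises and then falls with damage, and staining controls won't reveal that. Score the perfusate accumulated over the whole recirculation instead, once you've checked that this holds in pigs on your protocol.

The next possibility is poor washout. Swollen cells and damaged sinusoids close off the worst regions, so the opening effluent comes from the healthiest tissue. Patchy blanching and high flush resistance would point this way, and the fix is to standardize flush pressure and pool a larger volume per kilogram of liver. Also, if your score is a percentage, other cells could be diluting it. Counting beads will give you absolute hepatocyte numbers.

The quickest check is to measure AST and LDH in any saved washout supernatant, preferably unfrozen for LDH. AST is more informative than ALT in pigs. High enzymes with few intact cells suggest severe injury, while low values for both, followed by a surge on the pump, suggest poor washout. Reopen the existing files too, looking for extra debris and small DNA-positive events, although the acquisition threshold may have discarded them.

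On the next few livers, spanning fresh, moderate and long storage, compare the opening washout, the mixed reservoir after a fixed recirculation (say three hours) and a final flush. Adopt a fraction only if it orders all three groups correctly, and take biopsies from two or more lobes. Look at a drop of unspun effluent with trypan blue straight away. If whole cells are present there but missing after staining, your processing is destroying them, so cut the washes, use wide-bore tips and spin at about 50 g.

Meanwhile, don't pass a liver on a low cell count alone. Require low washout AST and acceptable resistance as well, with cutoffs drawn from your known successes and failures. If those don't separate them, judge long-stored grafts by lactate clearance during a normothermic trial.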